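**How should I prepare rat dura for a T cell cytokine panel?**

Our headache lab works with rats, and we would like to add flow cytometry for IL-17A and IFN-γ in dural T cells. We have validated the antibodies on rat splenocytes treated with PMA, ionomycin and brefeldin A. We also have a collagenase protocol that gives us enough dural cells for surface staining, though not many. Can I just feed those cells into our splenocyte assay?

That may work, but try swapping the order so that you stimulate the undigested dura and dissociate it last. In mice, this reportedly keeps substantially more immune cells alive, perhaps because freshly digested cells cope poorly with hours of stimulation. When cells are already scarce, further losses make percentages unstable and could skew them.

The mouse recipe is your starting point. Cover the whole membrane with RPMI plus 10% serum, 10 mM HEPES, brefeldin A, PMA at 20 ng/mL and ionomycin at 1 µg/mL. Leave it for 4 hours in a 37°C, 5% CO₂ incubator. Follow with 30 minutes at 37°C in collagenase D at 2.5 mg/mL and DNase I at 125 µg/mL. Triturate, filter, wash and stain as you do for splenocytes.

Be aware that the mouse evidence is a single unquantified observation, and applying it to thicker rat dura is an extrapolation. Process a few matched samples in each order, and choose by viability, total live CD4+ cells and signal over a brefeldin-only control. Leave your spleen protocol as it is.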